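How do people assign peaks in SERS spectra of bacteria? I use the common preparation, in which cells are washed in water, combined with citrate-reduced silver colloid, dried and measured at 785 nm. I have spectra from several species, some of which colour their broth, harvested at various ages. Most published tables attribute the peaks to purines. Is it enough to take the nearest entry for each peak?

No, because those tables may omit your main contributor. Washing only clears what is outside the cells. Drying then seems to let out what was inside, including metabolites they normally secrete. In some Pseudomonas aeruginosa strains, pyocyanin can take over in late exponential phase while contributing little earlier or in visibly coloured stationary cultures. You therefore cannot pick candidates by looking at the flask.

Run both pigment and nucleobase standards on your colloid and match entire patterns. Pyocyanin is usually quoted near 1350, 1560 and 1600 cm⁻¹, while nucleobase markers fall near 663, 735 and 799 cm⁻¹.

From a fixed inoculum, sample early exponential, late exponential and stationary growth in triplicate on three days. Equalise cell density before washing, since density can alter the pattern itself. Include colloid, medium and filtered final-wash blanks, plus supernatant from an undried mixture of cells and colloid. Peaks that require dried cells point to release.

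This explanation rests on one laboratory's work, and some species hardly change with age, so let your own series decide the harvest time.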